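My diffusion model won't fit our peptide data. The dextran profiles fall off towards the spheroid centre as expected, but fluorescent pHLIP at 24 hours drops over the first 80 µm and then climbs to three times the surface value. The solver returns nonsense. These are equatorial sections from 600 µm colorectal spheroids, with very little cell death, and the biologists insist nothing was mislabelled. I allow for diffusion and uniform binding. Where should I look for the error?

Look first at the uniform binding assumption, because your profile is what I'd expect after 24 hours in large, viable colorectal spheroids. pHLIP inserts into membranes at low pH and probably stays there, so the acidic core accumulates it despite limited penetration. The rim is largely adsorption, and the dip is probably where adsorption has faded but acidity is still weak. Diffusion from a constant bath with uniform binding can't produce that rise, so the solver is chasing an impossible shape.

1. Model free, adsorbed and inserted peptide separately, and fit their sum to the fluorescence. Make insertion a sigmoidal function of pH, with a midpoint around 5 to 6.5 depending on the variant, and allow slow release. Integrate over the 24 hours without assuming steady state.
2. Let pH fall smoothly inwards, using measurements if possible. Confine the pH-independent adsorption mainly to the outer 50 µm or so, adjusting that width to your profiles.
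3. Constrain the fit, because one profile can't separate pH, affinity and diffusivity. Estimate diffusivity from a similarly sized dextran, keep parameters positive, and include the wash, which removes free peptide.

Test the solver on synthetic data first, using spherical geometry with zero flux at the centre. Also normalise the images to a membrane stain, in case cell packing or section thickness contributes.

The best experimental check is a non-inserting control such as K-pHLIP, or stronger buffering to flatten the pH gradient. Either should largely remove the interior rise and leave the rim. You can then estimate the acid-dependent signal at depth d as S(d) = P(d) − K(d) × P(rim)/K(rim), where P and K are background-subtracted probe and control intensities. If the rise persists, look at nonspecific binding or autofluorescence, and fit an empirical radial binding term meanwhile.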